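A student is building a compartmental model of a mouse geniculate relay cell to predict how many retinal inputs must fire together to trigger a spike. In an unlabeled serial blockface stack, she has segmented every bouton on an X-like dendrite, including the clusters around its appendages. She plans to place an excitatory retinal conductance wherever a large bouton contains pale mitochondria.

**1. Why might her model receive too much excitation?**

Interneuron dendritic terminals, called F2 boutons, match retinal boutons in volume and can have pale or ambiguous mitochondria. Her rule could turn inhibitory inputs into excitatory ones, especially at the triads of X-like dendrites. Vesicle shape and synaptic symmetry may be too poorly resolved to warn her.

**2. How should she assign the conductances?**

She should inspect the entire surface of each pale or ambiguous bouton, small ones included. Any that both makes and receives synapses is F2. She should then trace the others. A parent dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports a retinal assignment. With R passing and U unresolved, she should run the model with R and then R+U putative retinal boutons.

**3. Could she apply a standard discount instead?**

No. The overcount is unquantified, and findings differ among labs. She should count her own pale F2 boutons and score confirmed interneuron terminals blind to learn how often they look retinal.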